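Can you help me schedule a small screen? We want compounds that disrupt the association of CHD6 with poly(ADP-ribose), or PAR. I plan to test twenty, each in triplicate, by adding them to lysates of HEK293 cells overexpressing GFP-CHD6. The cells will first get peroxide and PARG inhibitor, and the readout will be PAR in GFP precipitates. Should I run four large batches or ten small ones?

Either schedule assumes a healthy starting signal, and yours depends on a ligand made by cells overloaded with the bait. When that bait opposes the process generating the ligand, the signal can be nearly gone before anything is added.

Your vehicle controls will therefore probably sit near background. Real disruptors would have little to reduce, while blot noise could pass for hits.

CHD6 overexpression strongly depresses peroxide-induced PAR, with PARG inhibitor present too. Reserve the first week to compare total PAR in fusion and GFP-only cells, using 5 µM inhibitor for an hour with and without 1 mM peroxide. If induction collapses, screen by capture on biotin-PAR streptavidin beads instead. Mix 2 mg of untreated extract, compound and 5 µL of beads for two hours at 4°C, wash, and blot for GFP. Establish that CHD6 and the known binder GFP-CHD4 are captured, and GFP alone is not. Then choose the largest batch you can wash consistently, with vehicle and biotin-only controls in each.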